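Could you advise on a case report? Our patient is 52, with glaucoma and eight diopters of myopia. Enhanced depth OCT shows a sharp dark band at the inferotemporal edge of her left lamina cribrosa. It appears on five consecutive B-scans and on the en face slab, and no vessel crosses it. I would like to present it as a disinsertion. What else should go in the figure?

Conventional OCT registers only light whose polarization matches the reference beam. Scleral collagen changes that polarization through birefringence, so a continuous insertion can look black. Your five slices, en face view and lack of a vessel fit this explanation as well as they fit a disinsertion.

The figure needs a pair of panels that separates the two. Bring her back for a dense scan on a device with polarization-diversity detection, and ask for balanced reference powers and both complex channel signals. Make panel A from |E1 + E2|² and identify your band there first, which shows that you have the right location. Make panel B from |E1|² + |E2|² at exactly the same position. An unshadowed band remaining in B supports your diagnosis, whereas restored tissue reveals an artifact. Add the matching en face pair.

Should no such device be available, name yours and write that the band suggests a focal defect, although a birefringence artifact could not be excluded. Her myopia cannot decide the question, as too little is known about which eyes are susceptible.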